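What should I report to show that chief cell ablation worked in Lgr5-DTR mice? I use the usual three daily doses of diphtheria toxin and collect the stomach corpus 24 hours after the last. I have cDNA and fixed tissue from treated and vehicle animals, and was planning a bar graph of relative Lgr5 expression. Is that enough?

That signal comes from cell number times transcripts per cell. As chief cells die, survivors apparently raise Lgr5, so qPCR can show no decrease despite near-total ablation. In situ hybridization misleads too.

Instead, immunostain for gastric intrinsic factor (GIF) and score vertical glands in matched regions. Report 1 − (GIF+ cells per gland ÷ vehicle mean) for each mouse. Success means basal GIF+ cells are almost gone, with histology confirming their absence. Findings on Lgr5 are sparse and vary among labs, so compare yours against those counts.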